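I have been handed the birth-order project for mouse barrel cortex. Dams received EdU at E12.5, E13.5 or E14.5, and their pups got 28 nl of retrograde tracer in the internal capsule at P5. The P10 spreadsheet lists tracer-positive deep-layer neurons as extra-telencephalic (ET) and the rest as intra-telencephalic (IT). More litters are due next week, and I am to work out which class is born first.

Nothing in that IT column was positively identified. Such small injections mainly catch E13.5 neurons and miss the E12.5 cohort, which is also non-callosal. I would be calling those cells IT and could get the order backward.

Young IT neurons broadly send axons into the corpus callosum before pruning, so I will saturate that tract with fluorescent cholera toxin B at P5 in the new litters. At P10, I will divide contralateral tracer-positive EdU neurons by all EdU-positive excitatory neurons there, per layer and birth date, rejecting poorly filled brains.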